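A biochemist would naturally assume that replacing phosphorylation sites with alanine just removes phosphorylation. In a floppy protein region, though, it can also loosen a partner's hold on nearby binding motifs, probably because the partner touches the flanking residues too. Phosphorylation then gets credit for the whole defect.

Modellers meet something similar when they shuffle a trained neural network's connection strengths to erase its learned wiring. Some neurons are left short of inhibition, which probably destabilises activity, and the collapse exaggerates what the wiring contributed. These cases share only a logic, in which the intervention reaches further than intended.

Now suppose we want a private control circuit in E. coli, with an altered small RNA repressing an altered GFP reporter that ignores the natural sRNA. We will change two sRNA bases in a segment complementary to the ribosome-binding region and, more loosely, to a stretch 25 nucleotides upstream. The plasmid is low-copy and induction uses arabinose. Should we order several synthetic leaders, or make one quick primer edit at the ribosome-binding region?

Notice that we are altering something with two possible uses. Whenever you do that, both can be lost, although your accounting includes only one. Our two bases are like those alanines, and the upstream duplex is the overlooked contact. With the quick edit, the new sRNA might repress poorly while the natural one still acts, and we would discard a workable circuit. Unlike the modeller, we need to repair the extra damage.

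So order the leaders. One sRNA segment can pair twice with a message, and fixing only the best site may not switch its specificity. Search the leader and first codons for every match, including short ones with wobble pairs. For two sites, order each compensation alone and both together, sparing the Shine-Dalgarno core, start codon and local folding. Measure each against both sRNAs and empty vector, and keep the leader that obeys the new sRNA and escapes the old.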